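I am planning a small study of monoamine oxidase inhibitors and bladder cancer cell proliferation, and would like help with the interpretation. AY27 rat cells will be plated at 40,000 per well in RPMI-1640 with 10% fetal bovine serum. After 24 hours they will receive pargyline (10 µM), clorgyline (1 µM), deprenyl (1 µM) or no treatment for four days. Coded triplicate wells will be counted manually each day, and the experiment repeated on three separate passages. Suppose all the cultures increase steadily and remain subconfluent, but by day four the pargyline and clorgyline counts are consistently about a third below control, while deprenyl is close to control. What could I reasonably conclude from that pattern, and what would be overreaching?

Your three drugs make an informative comparison. At these doses clorgyline inhibits MAO-A, deprenyl mainly inhibits MAO-B, and pargyline, despite preferring MAO-B, should substantially inhibit both over four days.

Could pargyline simply be killing cells? A loss of roughly 10% a day would produce your deficit while cultures still grew, so counts alone cannot exclude it. However, 10 µM is far below the high micromolar to millimolar concentrations at which nonspecific toxicity would be expected, and clorgyline gives the same result at 1 µM. Simple poisoning is unlikely, and a dye exclusion count that includes floating cells would check for appreciable death.

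Other targets are also possible, since clorgyline binds sigma receptors, for example. But an alternative target would need to respond to both active drugs while sparing the closely related deprenyl, which makes MAO-A the simpler explanation.

You could reasonably conclude that pargyline and clorgyline modestly slow net AY27 growth, by about 0.6 doublings over four days, in a pattern consistent with MAO-A involvement. It would be overreaching to claim proven MAO-A dependence, cell cycle arrest, a particular amine or peroxide mechanism, no possible role for MAO-B, or efficacy against bladder cancer. MAO-A knockdown would be the natural next test.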